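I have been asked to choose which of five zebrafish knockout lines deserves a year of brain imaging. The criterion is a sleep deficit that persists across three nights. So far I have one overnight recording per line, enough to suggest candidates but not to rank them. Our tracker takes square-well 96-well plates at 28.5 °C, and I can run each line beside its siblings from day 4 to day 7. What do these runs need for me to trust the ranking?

Ordinarily I would leave the wells open and add water every morning, but that only resets a salt concentration that climbs again all day. Losing a fraction f multiplies it by 1/(1 − f), so losing a fifth raises it by a quarter. Each refill also disturbs the fish. I could end up imaging whichever line is most sensitive to my maintenance.

I will therefore seal the plates. Oxygen worries me, but larvae at these ages show no evident harm, and their behavior reportedly holds up better. That gain is unmeasured, and steady salinity is only its likely explanation.

On the evening of day 4, I will fill wells to the rim, about 650 µL, dry the rims, and press optical qPCR film around each well. Bubbles can corrupt tracking, so I will load spare larvae and drop any well with a bubble at the start, or a bubble or leak at the end. I will set thresholds through the film and leave it untouched.

Before ranking deficits against siblings, I need controls to stay rhythmic and active through day 7. If they fade, I will check health, temperature, and seals, then compare sealed and refilled siblings.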